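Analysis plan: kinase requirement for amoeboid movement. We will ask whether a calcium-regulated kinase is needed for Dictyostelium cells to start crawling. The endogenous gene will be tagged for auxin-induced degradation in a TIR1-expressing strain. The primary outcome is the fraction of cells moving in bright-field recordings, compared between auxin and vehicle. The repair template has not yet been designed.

The tag will comprise only a linker, minimal degron and HA. We will omit fluorescent protein because it could weaken the kinase enough to suppress crawling in vehicle, leaving auxin nothing to reduce despite successful degradation. Clones will therefore come from a separately expressed drug marker and genotyping, and depletion will be verified by HA immunoblot. Across three biological replicates, we will report 1 − auxin/vehicle alongside the tagging cost, 1 − vehicle/untreated parent, measured in this same crawling assay. A null result with a large tagging cost will prompt retagging.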